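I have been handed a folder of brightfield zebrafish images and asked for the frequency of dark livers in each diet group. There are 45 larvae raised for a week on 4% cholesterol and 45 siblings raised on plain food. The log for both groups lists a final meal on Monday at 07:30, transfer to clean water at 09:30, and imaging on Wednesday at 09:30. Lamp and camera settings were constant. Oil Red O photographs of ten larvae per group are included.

Before counting, I want to know whether a clear liver here could be a responder that had not yet darkened. That happens when cholesterol-fed larvae are photographed within a day or so of eating, and it can hide something like a quarter to a third of them. Opacity needs about two days without food to become consistent.

Monday morning to Wednesday morning is 48 hours in clean water, and both groups had the same treatment. Early scoring is therefore not a concern. There is no established gain from waiting longer, so I have no reason to request new images or adjust the counts.

I will score the folder in the ordinary way. With the diet labels hidden, I will call each liver dark or clear, then divide the dark count by the number scored in each group. I will also divide mean liver gray value by mean adjacent muscle gray value, expecting lower ratios in darker livers. As usual, I will check that controls are clear and that the stained subset agrees with my calls. Then I can report both frequencies as they stand, describing the endpoint as fasting-associated steatosis at 48 hours.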